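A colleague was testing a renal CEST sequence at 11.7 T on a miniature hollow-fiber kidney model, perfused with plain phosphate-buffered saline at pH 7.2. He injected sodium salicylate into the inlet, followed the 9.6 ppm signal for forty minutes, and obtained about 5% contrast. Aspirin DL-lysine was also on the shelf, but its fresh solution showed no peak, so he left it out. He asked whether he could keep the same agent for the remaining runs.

His choice is sound. Dismissing aspirin for its blank spectrum would be a mistake in a living mouse, where blood and liver esterases release salicylate within minutes and the precursor can give stronger kidney contrast than salicylate itself. This circuit, however, carries only buffer. Without esterases, aspirin hydrolyzes far too slowly to yield much signal in forty minutes, so the tube result applies directly. He should continue with sodium salicylate, subtract the preinjection baseline as usual, and complete the runs.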